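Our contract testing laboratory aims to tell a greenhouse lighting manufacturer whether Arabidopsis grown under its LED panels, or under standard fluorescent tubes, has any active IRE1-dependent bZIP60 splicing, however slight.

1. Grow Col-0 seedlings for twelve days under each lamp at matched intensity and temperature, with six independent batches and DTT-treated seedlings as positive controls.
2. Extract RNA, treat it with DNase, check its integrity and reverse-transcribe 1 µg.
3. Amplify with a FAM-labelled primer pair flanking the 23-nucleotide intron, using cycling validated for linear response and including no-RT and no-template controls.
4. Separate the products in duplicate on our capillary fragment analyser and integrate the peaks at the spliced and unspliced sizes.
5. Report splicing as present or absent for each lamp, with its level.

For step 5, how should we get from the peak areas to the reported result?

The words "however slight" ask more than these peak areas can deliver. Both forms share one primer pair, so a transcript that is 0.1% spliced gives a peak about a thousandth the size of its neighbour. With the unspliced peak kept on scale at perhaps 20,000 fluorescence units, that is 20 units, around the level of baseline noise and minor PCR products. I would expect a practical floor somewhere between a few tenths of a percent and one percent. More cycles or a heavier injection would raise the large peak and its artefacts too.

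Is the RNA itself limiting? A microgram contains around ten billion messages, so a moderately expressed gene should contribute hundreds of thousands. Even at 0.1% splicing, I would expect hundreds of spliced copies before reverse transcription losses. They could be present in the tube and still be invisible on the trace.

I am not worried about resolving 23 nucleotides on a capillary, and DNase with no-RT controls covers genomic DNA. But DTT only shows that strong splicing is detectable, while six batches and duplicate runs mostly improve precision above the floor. A stated detection limit will cover what we might miss, but could we believe a faint peak if we saw one? The splice site folds into hairpins, and copying folded template can yield shortened products. There is a risk that abundant unspliced template alone gives a signal at the spliced size, making both lamps look reproducibly positive. Controls without amplifiable template could never show this.

I would amplify genomic DNA in replicate beside the samples, at similar unspliced input, with the same cycling and on the same run. It contains no spliced molecules, so whatever appears at that position is background. As a check on reverse transcription too, cDNA from an ire1a ire1b double mutant should correct to about zero.

For step 5, subtract that background and call splicing only when the remainder clearly exceeds the variation among blanks. Give the corrected percentage, with its interval across the six batches, as long as both peaks are in the linear range. Otherwise give no percentage, and describe any result below the threshold as "not detected above background", never "absent".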